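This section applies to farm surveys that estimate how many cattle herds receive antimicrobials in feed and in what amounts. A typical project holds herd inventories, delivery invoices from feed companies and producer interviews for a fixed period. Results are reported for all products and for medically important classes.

1. Get sales records and all prescriptions valid in the period, handwritten ones included, from every attending veterinary practice. Premixes sold by veterinarians skip the mill and may go unmentioned by producers, so perfectly matching invoices and interviews can overlook perhaps half the users of medically important drugs. That fraction is too uncertain to serve as a correction.
2. Ask explicitly about outbreak treatments in feed or milk, because general questions may not bring them to mind.
3. Match prescriptions with deliveries and clinic sales in both directions, because some are never filled and some feed arrives without one.
4. Count herds with any purchase or reported use, as no source is complete. Keep unfilled prescriptions separate.
5. Calculate grams as feed kg × mg/kg ÷ 1000, prorate to the period and divide by cow-years so that herds are comparable.
6. Examine agreement for medically important drugs separately, because ionophores swamp the totals.
7. Without veterinary records, label the count a minimum and say why, unless mills are known to be the only suppliers.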